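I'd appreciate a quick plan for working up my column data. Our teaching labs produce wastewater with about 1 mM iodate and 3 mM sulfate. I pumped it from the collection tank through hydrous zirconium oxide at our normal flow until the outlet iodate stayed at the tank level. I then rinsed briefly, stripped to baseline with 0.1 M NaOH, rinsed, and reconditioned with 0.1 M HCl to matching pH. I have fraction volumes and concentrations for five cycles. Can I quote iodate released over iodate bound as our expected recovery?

Yes, you can. That ratio misleads when a column is loaded with concentrated, competitor-free iodate and the answer is applied to a more dilute stream containing sulfate. Such loading leaves an alkali-resistant remainder that the real stream largely avoids, possibly because sulfate contests the same sites. The remainder has no fixed size, whether expressed proportionally or per gram. Your column received the tank water itself at normal flow, so your measurements already represent service and need no correction.

Work through each cycle as follows.

1. Multiply each loading fraction's volume by the tank concentration minus the outlet concentration, and add the products. Keep negative ones, which represent displaced iodate.
2. Add up concentration times volume for the NaOH fractions.
3. Divide the second total by the first. If there is a clear shortfall, check the packing for iodine.

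Give the opening cycle separately, since new packing sometimes releases less, and quote the mean and spread of the other four for routine use. Values close to complete recovery would be normal for this wastewater.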